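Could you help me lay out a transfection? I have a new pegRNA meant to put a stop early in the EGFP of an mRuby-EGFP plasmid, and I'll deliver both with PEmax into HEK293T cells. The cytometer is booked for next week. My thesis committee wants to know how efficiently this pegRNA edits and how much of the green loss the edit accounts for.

Set up four groups and save cells for sequencing. A lone non-targeting control would assign every bit of lost green to the edit, yet in this system a targeted nickase with no reverse transcriptase gives modestly less EGFP than non-targeted PEmax, at similar mRNA levels.

Transfect PEmax and Cas9 H840A nickase, each with your pegRNA and with a non-targeting pegRNA in the same GFP-free backbone. Begin with 900 ng editor, 300 ng pegRNA plasmid and 30 ng reporter per well of a 24-well plate, matching DNA amounts for the nickase. Collect at 48 hours.

Look at the nickase pair first. If your guide makes it dimmer, you have targeting background. If both are equally dimmer than non-targeted PEmax, the plasmid swap is the cause. If neither is dimmer, there is no detectable background.

Green loss may exceed sequenced editing, possibly through background or because unexpressed, unedited plasmids are sequenced too, so don't force agreement. Show the committee all four groups, and give efficiency as indel-free edited reads over all mapped reads, from more than 50,000 reads.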